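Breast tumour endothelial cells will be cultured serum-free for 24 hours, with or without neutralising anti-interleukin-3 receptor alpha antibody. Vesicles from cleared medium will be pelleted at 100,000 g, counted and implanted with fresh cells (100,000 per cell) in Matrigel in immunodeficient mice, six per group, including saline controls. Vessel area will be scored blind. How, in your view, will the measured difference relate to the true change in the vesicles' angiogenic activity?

The main thing I would weigh is whether antibody travels with the vesicles and blocks the receptor on your fresh cells. That would reduce vessel growth and look like altered cargo. To matter, it would have to occupy much of the receptor for a substantial part of the days that vessels take to form.

Some antibody could ride on vesicles carrying the receptor, and 100,000 vesicles per cell sounds like a large delivery. However, this is a low-abundance receptor, and a vesicle has a tiny membrane area, so probably only a minority carry any. As a rough estimate, one antibody per ten to a hundred vesicles, with a few million cells per millilitre, gives tens of picomolar or less, below usual neutralising concentrations. That antibody is also already bound, and would need a spare arm or have to dissociate to act.

Free IgG sediments poorly in a normal vesicle spin, so it arrives mainly in the liquid left around the pellet. A well-drained tube retains roughly a thousandth of the medium. Depending on your starting concentration and how much medium you pool, this could give some partial blockade at first, but free antibody diffuses out of the plug and is not replenished. A PBS wash and second spin would cheaply remove most of it.

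Dosing by particle count also sets what you are measuring. If blockade changes how many vesicles the cells release, equal dosing removes that effect, so record the yield per donor cell separately.

I expect the measured difference to reflect the real change in angiogenic activity per vesicle, in direction and roughly in size, at this dose. Carryover would tend to exaggerate a reduction slightly, but is unlikely to create one. Use the saline group to judge how much of the vesicle-induced growth is lost, bearing in mind that vessel area need not scale linearly with potency.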